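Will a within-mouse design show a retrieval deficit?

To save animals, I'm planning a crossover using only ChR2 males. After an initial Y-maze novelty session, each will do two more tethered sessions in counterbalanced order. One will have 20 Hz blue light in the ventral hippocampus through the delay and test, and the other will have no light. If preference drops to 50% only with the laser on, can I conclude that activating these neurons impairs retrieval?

No. Even mice without opsin score at chance in a repeat session with that light schedule, so your result could appear without any ChR2 activation. The light itself is probably responsible, with retesting less likely, and counterbalancing cannot separate light from opsin effects.

First put tethered, opsin-free mice through your laser-on and laser-off conditions with the same maze history. A sample-phase baseline won't substitute. Go ahead only if they clearly exceed 50% with the light on, calculate power from that margin, and include illuminated opsin-free controls in the final design.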